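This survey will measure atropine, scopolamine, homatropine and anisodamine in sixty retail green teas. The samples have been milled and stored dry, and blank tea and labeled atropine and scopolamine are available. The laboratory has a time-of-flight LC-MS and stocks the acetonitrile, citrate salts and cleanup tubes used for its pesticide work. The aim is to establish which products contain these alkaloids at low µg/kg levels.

The powder will be extracted without the customary soak, because adding water can markedly reduce these peaks. The uncharged fraction of a base is 1/(1 + 10^(pKa − pH)). At pH 5 to 5.5, that is below 1% for both atropine (pKa about 9.8) and scopolamine (about 7.6), so a discarded water layer probably carries much of them away.

**Preparation**

1. Weigh 2.5 g of tea and add the labeled standards.
2. Add 20 mL of acetonitrile alone, vortex for one minute and shake for 30 minutes.
3. Add about 1.6 g of magnesium sulfate, sodium chloride, trisodium citrate and disodium citrate, mixed 4:1:1:0.5.
4. Vortex for one minute and spin for five minutes at about 3,600 × g.
5. Mix 6 mL with 150 mg of primary secondary amine sorbent and 900 mg of magnesium sulfate, and centrifuge.
6. Evaporate 5 mL under nitrogen at 40 °C, take it up in 250 µL of methanol, filter and inject.

**Verification before the survey**

Support for omitting water is thin and rests on spiked tea. We will therefore prepare blank tea both dry and wetted, holding the acetonitrile volume constant. Each preparation will supply raw areas for a spike before extraction (A), a spike afterward (B) and an equivalent solvent standard (C). A/B gives absolute recovery, and B/C below one indicates suppression.

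Water will be adopted only if these figures favor it. Corrected recoveries will play no part in that choice, since they can approach 100% despite heavy losses. Quantification limits will be established for each alkaloid.

Because alkaloids enclosed in weed fragments may be harder to release than spikes, we will also check naturally contaminated material against an acidified aqueous methanol extraction before reporting.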